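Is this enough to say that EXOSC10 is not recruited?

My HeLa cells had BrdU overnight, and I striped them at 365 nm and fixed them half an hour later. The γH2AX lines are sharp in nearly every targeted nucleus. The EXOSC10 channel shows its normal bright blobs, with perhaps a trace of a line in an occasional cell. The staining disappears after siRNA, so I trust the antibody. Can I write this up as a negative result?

Not yet. Those blobs are nucleoli, and they contain so much of the EXOSC10 that genuine stripes are easily missed. Repeat the experiment after moving the protein into the nucleoplasm. An hour before striping, add 2 µL of 40 µM actinomycin D to 2 mL of medium, giving 40 nM, and keep it present if you change medium for imaging.

Watch the dilution. You want to inhibit RNA polymerase I while sparing polymerase II. The micromolar doses used for general transcription shutoff impair EXOSC10 recruitment and could hand you another misleading negative.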